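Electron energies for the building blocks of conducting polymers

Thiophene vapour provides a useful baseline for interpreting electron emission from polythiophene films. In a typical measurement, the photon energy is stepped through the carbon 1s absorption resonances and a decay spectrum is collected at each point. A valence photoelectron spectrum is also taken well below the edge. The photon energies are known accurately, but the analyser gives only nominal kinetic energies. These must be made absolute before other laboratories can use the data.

The best internal standard is the valence band whose shape survives resonant excitation best. Sharpness in ordinary photoionisation is a poor guide. While the core hole exists, the nuclei move, and excitation of equivalent atoms may break symmetry and activate additional modes. An origin that towers over the direct spectrum keeps its binding energy but may be lost among other vibrational lines. Neither aligning onsets nor fitting the usual spacings reliably recovers it, because the onset and progressions have themselves changed. Choosing an excited line by mistake overstates kinetic energies by roughly one to a few tenths of an eV.

Begin by calibrating the non-resonant spectrum, for which the adiabatic origin serves well. Next, bring the spectra to a common resolution and superimpose every isolated participator, or one-hole, band on its non-resonant counterpart. Do this at each photon energy, adjusting only height and offset.

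The decisive step is to pick the band that changes least while keeping a recognisable peak. Confirm that it is measurable throughout, since an orbital with little density on the excited atom gives weak participator emission.

Read the binding energy of that very peak, BE_ref, from the direct spectrum. Do not substitute the band's adiabatic energy unless the two coincide. Then measure the peak's apparent kinetic energy, KE_ref, in each resonant spectrum and add the following correction to the entire axis:

Δ = (hν − BE_ref) − KE_ref

Finally, plot Δ against photon energy for unchanged analyser settings. A resemblance to the absorption curve suggests a moving reference. Verify also that distorted bands extend below their adiabatic binding energies only through broadening and hot bands. The quoted uncertainty should cover both BE_ref and remaining differences in shape.

This practice rests on qualitative evidence from a single molecule, so repeat the overlays for every compound and edge. A plainly identifiable origin remains usable. Where every band changes, use a calibrant gas or off-resonance spectra taken with identical analyser settings.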